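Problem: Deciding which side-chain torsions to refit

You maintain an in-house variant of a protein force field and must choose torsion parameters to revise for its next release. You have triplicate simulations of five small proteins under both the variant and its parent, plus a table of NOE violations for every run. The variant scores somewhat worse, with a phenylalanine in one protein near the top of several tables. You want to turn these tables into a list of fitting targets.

Likely cause: Some apparent targets may have nothing wrong with their parameters. Individual runs can break bounds that their combined ensemble meets, and a misassigned proton can produce violations under any force field. Refitting would build those errors into your release.

Remedy: Rebuild the tables from equal-length replicates taken together. Calculate R = [(r₁^−p + r₂^−p + r₃^−p)/3]^(−1/p), using run distances averaged with the same p. Choose 3 for windows no longer than roughly the tumbling time, or 6 for far longer windows. Count only the amount by which R exceeds its bound.

If the phenylalanine still stands out, revisit its assignments and confirm that pseudoatom corrections were added just once. Where the spectra cannot distinguish ring protons, treat them as ambiguous for both parent and variant, and document the scores before and after.

Before refitting: Confirm any remaining deficit across dozens of proteins, using a mixed-effects model with a fixed force-field term and a random protein term. Include J-couplings and hydrogen bonds to expose trade-offs. Set aside any target that disappears when one protein or replicate is removed.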